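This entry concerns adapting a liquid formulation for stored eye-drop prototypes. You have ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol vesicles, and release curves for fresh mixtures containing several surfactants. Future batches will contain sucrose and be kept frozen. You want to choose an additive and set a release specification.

Base both decisions on thawed samples. Sucrose will not stop polysorbate 80 from agglomerating the lipid, so start with polysorbate 20 or Brij 30. Test-freeze at 4:1 sucrose to lipid by weight, rejecting vials that develop deposits or haze within thirty minutes of thawing.

Expect mainly a larger burst, followed by release at about half the fresh rate, because the enclosed drug crystallizes. Specify initial percent free drug, R0, separately from thirty-minute release, 100 × (R30 − R0)/(100 − R0). Evidence is slim, so verify against unfrozen and surfactant-free frozen controls.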